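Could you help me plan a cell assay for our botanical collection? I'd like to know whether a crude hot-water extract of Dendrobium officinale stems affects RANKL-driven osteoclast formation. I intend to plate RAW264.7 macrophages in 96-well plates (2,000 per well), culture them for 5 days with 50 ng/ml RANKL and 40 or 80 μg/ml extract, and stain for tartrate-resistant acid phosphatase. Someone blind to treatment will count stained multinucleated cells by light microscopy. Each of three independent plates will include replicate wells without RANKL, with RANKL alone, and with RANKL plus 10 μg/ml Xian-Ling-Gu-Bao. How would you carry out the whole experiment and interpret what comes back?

Your design should show whether this extract changes osteoclast formation. Seed low-passage cells in α-MEM with 10% serum, let them attach overnight, and add RANKL with sterile-filtered extract, matching vehicle across wells. Renew medium and treatments every two days. On day 5, fix, stain and count positive cells with at least three nuclei. Average the replicate wells, express them relative to RANKL alone, and treat each plate as one experiment. Measure viability in parallel wells.

Expect almost no osteoclasts without RANKL and plenty with it. Xian-Ling-Gu-Bao should lower the count, although the first two controls are what establish that differentiation worked. A reproducible fall with extract, especially a larger one at 80 μg/ml, indicates inhibition, while a rise indicates enhancement. No change means no detectable effect at these doses.

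Killing precursors would also lower the count, but a polysaccharide-rich water extract is unlikely to be very toxic at these concentrations. If viability holds, you can report a fall as inhibition of osteoclast formation by this crude preparation.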